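Peak-picking software is meant to find the ions from which a metabolite's mass is inferred. On some instruments, its default intensity filter keeps the main ion but discards faint companions, so mass assignment fails.

Drug-site mapping often accepts a site only if excess drug blocks a light-activated analogue from labelling it. Real sites can fail, possibly because the analogue binds more tightly. Both rules exclude atypical positives.

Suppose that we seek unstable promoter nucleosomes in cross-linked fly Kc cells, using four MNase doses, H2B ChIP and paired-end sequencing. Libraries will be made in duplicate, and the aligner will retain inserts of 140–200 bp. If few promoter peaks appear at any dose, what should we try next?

Here too, a fixed requirement precedes inspection, so whatever differs from the norm goes uncounted. The insert limit is the filter, and fragile nucleosomes are the rejects: the mildest digest already cuts them short, making occupied promoters look vacant. Unlike the intensity filter, this one cannot simply be switched off, because intact nucleosomes would overwhelm the short fragments.

1. Realign, retaining short inserts, and separate fragments under 140 bp from those of 140–200 bp.
2. Scale each class in each digest to its own total.
3. Find short-fragment peaks in the lightest digest that lie within the full-length troughs.
4. Accept them as fragile only if they fade as the MNase dose rises.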